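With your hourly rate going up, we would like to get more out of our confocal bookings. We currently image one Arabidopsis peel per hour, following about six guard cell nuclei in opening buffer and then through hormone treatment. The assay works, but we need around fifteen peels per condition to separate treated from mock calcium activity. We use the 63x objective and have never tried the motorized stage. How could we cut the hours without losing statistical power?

Use the motorized stage to record several peels in parallel. With four per run, your thirty peels would take eight runs, or roughly ten to twelve hours including extra setup.

Secure the peels with a thin film of silicone medical adhesive in separate wells of a chambered coverglass, and let them rest before your booking. Include two mock and two treated peels per run, ideally paired by plant, and rotate their positions. Save one position per peel and enable hardware focus stabilization if available. The full circuit must fit within your current frame interval, and four positions in ten seconds is usually realistic. Add hormone gently and note each well's addition time.

Try a 20x dry objective with an NA around 0.8, too. It avoids losing immersion between wells and captures more nuclei per field. Extra nuclei sharpen each peel's estimate but don't replace independent peels, so keep fifteen until the data justify fewer. If the signal is too dim, use the 63x on two adjacent wells, which still nearly halves your hours.

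If your mocks are active, quieting them may save peels, since even 20 µM CaCl2 in opening buffer can drive nuclear spikes. Open stomata in full buffer, then try omitting the CaCl2 for a five-minute baseline and the treatment, checking that the hormone response survives.

Book one pilot session to check focus after addition and confirm that the spikes are as clear as in your existing recordings.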